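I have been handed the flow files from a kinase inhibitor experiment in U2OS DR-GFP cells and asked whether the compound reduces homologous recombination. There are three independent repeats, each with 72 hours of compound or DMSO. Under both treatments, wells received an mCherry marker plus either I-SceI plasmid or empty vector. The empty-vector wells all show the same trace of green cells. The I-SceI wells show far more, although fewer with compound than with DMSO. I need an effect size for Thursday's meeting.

A hasty ratio of green cells would understate inhibition if the compound produced fluorescence of its own. That problem arises when a drug turns an integrated reporter line green without the nuclease, so that added background fills in for lost repair. Neither more repeats nor transfection normalization would remove it.

My empty-vector wells settle the question. They contain the same line, treated at the same dose for the same 72 hours, and compound and DMSO look alike. The background has not moved, so I can make the usual comparison.

First, I will gate live single cells and apply the same GFP and mCherry thresholds across treatments within each repeat.

Second, I will record the GFP-positive percentage in each I-SceI well and subtract the matching empty-vector value. With only a trace of background, this will change little.

Third, I will divide by the mCherry-positive percentage in that well to account for differences in transfection:

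R = (%GFP with I-SceI − %GFP with empty vector) / %mCherry.

Fourth, I will average technical wells and calculate the effect within each independent repeat:

Percent inhibition = 100 × [1 − R(compound)/R(DMSO)].

Fifth, I will plot the three values with their mean and spread, and put the empty-vector readings alongside them so that everyone can see why the comparison holds.

Finally, I will look over viability and any cell-cycle data before suggesting a mechanism. Recombination occurs mainly in S and G2, so a compound that holds cells in G1 can lower it indirectly.

Had the compound raised background appreciably, I would have called the result confounded and remeasured with pre-cut, non-replicating plasmids. These files give me no reason to do that. The next compound or reporter line will need its own empty-vector wells, but Thursday's figure can come from the data I have.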